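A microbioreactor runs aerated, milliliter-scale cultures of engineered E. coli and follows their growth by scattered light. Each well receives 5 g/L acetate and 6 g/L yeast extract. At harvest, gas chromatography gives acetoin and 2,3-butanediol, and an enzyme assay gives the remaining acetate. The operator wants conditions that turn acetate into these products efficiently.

Write the summed products as P = B + YA, where B is supplement-derived background, A is acetate consumed and Y is net yield. Acetate-free wells estimate B, giving Y = (P − B)/A.

With yeast extract, B can approach P. Measuring B more precisely cannot enlarge Y, so the culture must change. Fill wells with buffered, defined acetate medium containing vitamins and 0.88 g/L aspartate, given once. Favor cells lacking ldhA and adhE, even under aeration.

Additivity is an assumption. Test it by doubling aspartate, which should raise B while leaving P − B steady.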